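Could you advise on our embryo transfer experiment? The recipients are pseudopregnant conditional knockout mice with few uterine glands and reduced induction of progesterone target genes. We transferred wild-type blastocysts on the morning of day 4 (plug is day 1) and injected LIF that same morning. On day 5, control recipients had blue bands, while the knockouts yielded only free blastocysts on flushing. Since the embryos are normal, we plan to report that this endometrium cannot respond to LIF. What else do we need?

Free blastocysts are what you recover when LIF reaches a uterus that progesterone has not finished priming. Transfer controls embryo quality, but a weakly responding recipient may still become receptive late, after the injected protein has cleared.

First measure Ihh, Hdc, Fst and Ltf in pseudopregnant knockouts on days 4 and 5, against day 4 controls. Give LIF when the first three have risen and Ltf has fallen toward control values. If they never recover, waiting is unlikely to help. Evidence for late rescue is limited to one line, so your own profile should set the day.

For a one-day lag, keep the transfer unchanged, inject 50 µg LIF intraperitoneally at 09:00 on day 5, and collect after blue dye on day 6. Collect vehicle-treated knockout recipients alongside, and confirm attachment with COX2.

If sites decidualize poorly, test longer priming through diapause in both genotypes. Ovariectomize on the morning of day 4, give 2 mg progesterone subcutaneously daily from day 5 until collection, and add 25 ng subcutaneous estradiol plus 50 µg LIF on day 9. Examine attachment on day 10 and decidua on days 11 and 13.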